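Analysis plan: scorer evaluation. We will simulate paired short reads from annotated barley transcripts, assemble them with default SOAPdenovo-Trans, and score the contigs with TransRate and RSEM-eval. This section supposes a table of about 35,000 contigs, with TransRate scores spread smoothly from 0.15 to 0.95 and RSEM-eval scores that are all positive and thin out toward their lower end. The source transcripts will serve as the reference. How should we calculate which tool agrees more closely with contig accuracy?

Use one Spearman correlation per tool, calculated over all contigs. That summary can mislead in assemblies of simulated short reads when a large block of contigs, some of them accurate, sits at the bottom of a score scale. The block can then determine the winner, and the comparison must be reported with and without it. The table specified here has no such block. TransRate values do not collect at a minimum, and RSEM-eval has neither a low band nor any value at or below zero.

We will pair contigs with source transcripts by reciprocal best BLAST hit. Precision will be the number of correctly matched bases divided by contig length, and recall will be the same number divided by transcript length. Their harmonic mean, the nucleotide F-score, will be our measure of accuracy.

We will plot both scores against this measure and correlate them with it on identical rows. To obtain an interval for the difference, we will resample contigs with replacement and recalculate both correlations in each resample. The all-contig comparison will stand as the primary result.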